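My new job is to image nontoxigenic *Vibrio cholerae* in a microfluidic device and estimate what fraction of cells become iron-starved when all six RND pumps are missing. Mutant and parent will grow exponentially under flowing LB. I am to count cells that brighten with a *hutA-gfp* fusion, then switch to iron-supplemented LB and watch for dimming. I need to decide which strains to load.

Counting individual cells will not tell me why they are bright. In rich-medium culture, this mutant raises *hutA* through CpxR, with no clear change in other Fur targets. Its Cpx activation needs vibriobactin synthesis, and the retained siderophore possibly draws iron out of respiratory proteins. Flow could alter things, so my comparisons belong on the chip.

Most of all, I need *irgA*, *tonB1* and *vibF* fusions in both backgrounds, with *cpxP* to track envelope stress. A separate channel will get dipyridyl, starting near 130 µM for an hour, to prove that the Fur fusions can light up. Any fusion that is brighter in the mutant must go into four strains: parent, mutant and each with *cpxR* deleted.

The medium switch cannot be my confirmation. Since 500 µM iron turns off Cpx in this mutant, dimming seems the likely outcome with either regulator.

If several fusions brighten, I will investigate iron limitation. If only *hutA* does, and it needs *cpxR*, I will report Cpx-dependent expression and drop it from the starvation count.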